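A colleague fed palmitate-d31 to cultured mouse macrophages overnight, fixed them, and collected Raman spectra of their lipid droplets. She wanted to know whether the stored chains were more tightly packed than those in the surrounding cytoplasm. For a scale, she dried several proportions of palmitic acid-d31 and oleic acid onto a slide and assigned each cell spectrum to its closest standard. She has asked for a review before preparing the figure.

The C–D band near 2100 cm⁻¹ comes from labeled chains, and it narrows and moves to lower wavenumber as they become ordered. Palmitate-rich droplets can have an ordered band that her standards miss. Oleic-rich blends are fluid, and adding palmitic acid gives patchy spots, so even the closest standard may be a poor match.

She should replace them with the phospholipids DPPC-d62 and DOPC, mixed in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in increments of 0.5 and dried on calcium fluoride. Strongly ordered droplets should resemble almost pure DPPC-d62.

After checking about ten positions per spot, she should baseline and normalize the 2000–2300 cm⁻¹ region, then regress it on x with cubic Hermite pieces joined at even values of x. Each sufficiently strong cell spectrum is then fitted as this reference plus measured background, both with nonnegative weights, and a straight line. Lower x means greater order, and peaks below the pure standard are off scale.

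Support comes from fixed HeLa cells, so she should check macrophage overlays and residuals first.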